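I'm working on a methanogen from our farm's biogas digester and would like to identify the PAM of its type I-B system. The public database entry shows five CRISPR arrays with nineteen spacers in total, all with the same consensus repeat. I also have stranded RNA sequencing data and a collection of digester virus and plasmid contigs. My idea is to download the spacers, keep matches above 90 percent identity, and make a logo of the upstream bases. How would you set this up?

Compare your nineteen spacers with each other before comparing them with anything else. Download them with the surrounding DNA, confirm that the arrays form one repeat family, and use your RNA reads to put them in the transcribed direction. Remove duplicates, then make one stack flush at the 5′ end and another flush at the 3′ end. Record the frequency of the commonest base at every position. Several nearly fixed positions at an edge suggest repeat sequence, and the point where conservation collapses gives its length, k. One fixed position could be chance or acquisition preference.

This matters because array finders can underestimate repeat length when copies are few, and can do so identically in all five arrays. A true target then gains about 0.75k mismatches. Eight surplus bases would cost about six, failing your cutoff. Surplus 5′ bases also move your upstream window past the PAM, however wide you make it. Evidence on how often this happens is thin, but your stacks will show whether it applies.

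Then continue in this order.

1. Give any shared block back to the repeat it touches, and lengthen the outermost repeat by the same amount even if it matches poorly. Internal repeats should agree with each other and with any characterized relative. Keep the original boundaries if spacer ends vary and repeats are complete.
2. Align the DNA between neighboring arrays, where degenerate repeats may conceal additional spacers.
3. Search your contigs with CRISPR arrays masked. Extend each alignment across the entire spacer before applying the cutoff.
4. Collect about ten bases on either side from the strand that matches the spacer, collapse redundant targets, and draw two logos.
5. Look for a motif touching the protospacer's 5′ end, backed by several independent spacers. Revisit orientation if it appears on the other side, and boundaries if mismatches crowd one end.

The motif remains a prediction until you show that it supports interference.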